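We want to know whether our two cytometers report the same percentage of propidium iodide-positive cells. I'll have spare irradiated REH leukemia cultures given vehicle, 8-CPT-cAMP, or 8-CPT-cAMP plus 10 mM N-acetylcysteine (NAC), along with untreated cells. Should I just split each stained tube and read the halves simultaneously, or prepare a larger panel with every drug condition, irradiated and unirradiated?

An inhibitor layered on another treatment always catches my eye, because its side effects are easily mistaken for the contribution of its target. Your list contains a real example. NAC and 8-CPT-cAMP together kill these leukemia cells even without radiation, which can be misread as evidence that cAMP protects through reactive oxygen species. Someone studying that mechanism would need ascorbate and an unirradiated combination control.

The mistake arises only when a difference between treatments is assigned a cause, though. You are comparing two readings of one tube. The extra killing will probably occur, but both instruments will see the same dead cells, whatever killed them.

Take your first option and keep the cultures as they are. Mix each tube well, split it, read the halves together with equivalent gates, and plot the difference between instruments against their mean.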